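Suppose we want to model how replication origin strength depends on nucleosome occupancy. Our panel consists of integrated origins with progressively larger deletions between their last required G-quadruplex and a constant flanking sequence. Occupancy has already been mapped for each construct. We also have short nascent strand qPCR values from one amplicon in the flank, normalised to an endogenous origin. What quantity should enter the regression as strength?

Strands spread from initiation sites and vary in length, so their coverage forms a peak. Write calibrated signal as S = A × f(d), where A is strength and d is amplicon distance downstream of the quadruplex. With L intervening bases and an amplicon midpoint x bases into the flank, d = L + x. Fixing x lets deletions change f, possibly twofold within 200 bp, biasing the regression. Instead choose one distance D and set x = D − L, so f cancels between constructs. That magnitude is thinly supported and cancellation requires identical peak shapes, so check several matched distances.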